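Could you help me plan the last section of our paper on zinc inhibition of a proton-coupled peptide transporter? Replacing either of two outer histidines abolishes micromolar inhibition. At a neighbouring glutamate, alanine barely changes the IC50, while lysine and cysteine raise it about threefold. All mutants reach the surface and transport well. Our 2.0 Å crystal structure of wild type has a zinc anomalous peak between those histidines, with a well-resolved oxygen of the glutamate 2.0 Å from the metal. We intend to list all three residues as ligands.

Go ahead and list all three. An unchanged alanine curve would put the assignment in doubt if the contact came only from a modelled loop. Small lysine and cysteine effects could not save it, because they can also arise away from the metal. Your contact is directly observed, however, and the histidine mutants tie that site to inhibition. Some sites keep working after losing one ligand.

First, show the density, anomalous peak and coordination distances, and name the conformation you crystallized. Base the assignment on these.

Second, present surface expression and full titrations from submicromolar to millimolar zinc, using a histidine mutant as background. Compare one- and two-component fits, then tabulate the high-affinity IC50 and the fraction inhibited through that site.

Third, state that the glutamate coordinates zinc in this structure but is dispensable for inhibition in your assay. Describe the lysine and cysteine results simply as changes in potency.

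Agreement between structures and mutants varies among labs, so make the routine check of this distance in any other zinc-bound states available.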